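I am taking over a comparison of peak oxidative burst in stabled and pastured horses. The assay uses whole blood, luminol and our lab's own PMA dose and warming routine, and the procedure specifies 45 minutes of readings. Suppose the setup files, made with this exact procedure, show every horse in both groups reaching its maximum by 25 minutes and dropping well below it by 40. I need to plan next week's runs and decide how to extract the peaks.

With horse blood, my first thought is whether the recording lasts long enough. At about 0.9 µM PMA under one known protocol, the peak comes at around 50–60 minutes, and a 45-minute run would end before it. That would understate the peak and could make slower horses seem weaker.

But dose and temperature might well shift the timing, and I have curves from our own procedure. They turn over and fall inside the run, in the same species and in both groups that I will compare. I don't need to explain why they are earlier in order to use them. The peaks are being captured, so doubling the reader time would add nothing to this comparison.

I'll keep the dose, warming and delay after sampling unchanged, and mix stabled and pastured horses within each session. Every horse gets a buffer control. I'll subtract that trace, take the largest corrected reading as the peak, and compare the groups with one value per horse. Next week's runs stay at 45 minutes.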